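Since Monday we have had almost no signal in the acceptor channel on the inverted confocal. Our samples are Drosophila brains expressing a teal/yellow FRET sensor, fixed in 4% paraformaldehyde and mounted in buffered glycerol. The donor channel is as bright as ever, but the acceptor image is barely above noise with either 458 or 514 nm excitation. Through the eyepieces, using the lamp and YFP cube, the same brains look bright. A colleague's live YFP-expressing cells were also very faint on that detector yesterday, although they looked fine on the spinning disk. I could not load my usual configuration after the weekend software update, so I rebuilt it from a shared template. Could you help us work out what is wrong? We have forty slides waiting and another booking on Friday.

The rebuilt configuration most likely has the acceptor light path wrong. Bright YFP through the eyepieces and your colleague's faint cells both point to the microscope, so your slides should be fine.

Open an image from before the update and reuse its settings, or compare the metadata line by line. Check that the acceptor detector collects roughly 525 to 570 nm, with the correct dichroic and no blocking filter, then check gain, offset and pinhole.

Before Friday, test one slide at 514 nm, sending the yellow emission to the working donor detector. If it is bright there but faint on the acceptor detector with matching settings, ask the facility to check that detector and its filter calibration. Meanwhile, keep the slides dark at 4°C. If necessary, collect both channels sequentially on the good detector, imaging all slides and controls that way.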